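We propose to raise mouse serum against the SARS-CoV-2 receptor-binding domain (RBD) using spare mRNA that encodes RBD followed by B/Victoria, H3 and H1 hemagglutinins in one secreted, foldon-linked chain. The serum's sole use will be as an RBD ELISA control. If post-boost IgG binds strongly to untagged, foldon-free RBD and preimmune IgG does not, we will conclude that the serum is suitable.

Review. With several antigens sharing a chain, I considered whether the leading one might compromise those behind it, as can happen when domains are tethered. This order does reduce hemagglutination inhibition against B and H3 in mice, foldons notwithstanding, possibly because B hemagglutinin needs a free N-terminus. An influenza vaccine should therefore have B first and RBD last.

That loss matters only if something depends on the influenza responses, and this serum will serve solely in an RBD assay. The B titer could be negligible without changing whether the serum binds RBD, which you measure directly. Your coating antigen also excludes binding by foldon antibodies.

The proposed result would support your conclusion. Use the mRNA as it is, titrate the serum beside the preimmune sample, and choose a working dilution within the ELISA's responsive range.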